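Five grams of urea per liter can rescue a Corynebacterium mutant that lacks lactate dehydrogenase and grows poorly in oxygen-limited fermentors. Urea possibly supplies missing nitrogen or carbon dioxide. Without it, an excellent production strain may be discarded as feeble.

Ammonia-oxidising archaea can likewise stop growing when given more ammonium without more pyruvate, probably because they use up pyruvate removing their own peroxide. In each culture, the main fuel is abundant while a supporting ingredient seems to set the limit.

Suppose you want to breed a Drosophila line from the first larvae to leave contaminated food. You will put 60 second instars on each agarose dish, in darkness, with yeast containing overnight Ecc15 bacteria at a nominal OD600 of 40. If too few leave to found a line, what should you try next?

Before replacing your flies, ask whether the microbes have what their task requires, because partial provision can pass for inability. The yeast is the apparent plenty here, and the weak output is repellence. You could discard a perfectly responsive stock. Unlike the fermentor cases, this trouble won't show in cell counts.

We advise changing the plate, which is itself part of the stimulus. Ecc15 from an overnight culture apparently needs to restart metabolism, and paste over agarose doesn't suffice. Keep your dose, rest 100 µL patches on LB agar for 30 minutes, and then add larvae. Departures should begin within minutes, while larvae on clean yeast over LB stay put.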